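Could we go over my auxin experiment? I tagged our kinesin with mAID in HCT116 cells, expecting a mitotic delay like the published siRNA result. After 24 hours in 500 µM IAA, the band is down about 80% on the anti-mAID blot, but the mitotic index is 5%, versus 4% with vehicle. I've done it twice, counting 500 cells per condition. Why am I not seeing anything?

My best bet is that the remaining 20% is enough to do the job, as many mitotic kinesins need near-complete removal. Your assay could also be missing a real delay: 4% versus 5% is only 20 versus 25 cells per count, well within sampling noise.

I'd consider these causes, in order:

- Depletion is incomplete. Check by immunofluorescence whether all cells retain some spindle signal or a subset has lost OsTIR1, and reclone if it's patchy. Anti-mAID cannot see untagged protein, so also confirm biallelic tagging by PCR and blot with an antibody against the kinesin itself. Retarget any remaining wild-type allele.
- The 24 hour count misses the phenotype. Arrested cells can slip, die or wash off during staining. Sample at 2, 4, 8 and 24 hours, keep the floating cells, and measure phospho-histone H3 by flow on at least 10,000 cells.
- Your control doesn't start at the normal level. Wild-type OsTIR1 degrades some targets without auxin, and tagging itself may shift expression either way. If it rose, an 80% drop leaves more than 20% of normal. Compare levels with parental cells using the kinesin antibody, and compare mitotic timing too.
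- The siRNA phenotype is off-target or specific to another cell line. Try that siRNA in your cells. A delay despite weaker depletion than auxin gives, both measured against parental levels, would be suspicious, and an siRNA-resistant rescue would settle it.

The quickest way forward is the kinesin blot alongside one overnight movie. For both, use tagged and parental cells, each with and without fresh IAA. Film every 3 to 5 minutes, and time nuclear envelope breakdown to anaphase in at least 50 cells per condition. Around 100 nM SiR-DNA with gentle illumination will also show alignment defects. Include a well with 5 µM STLC to confirm that you can detect an arrest.

If residual protein or leakiness is the problem, switch to OsTIR1(F74G) with 1 µM 5-Ph-IAA. Your mAID tag works with it, but replace the wild-type TIR1. If timing stays normal with the kinesin undetectable, test for redundancy by co-depleting the likeliest overlapping motor.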